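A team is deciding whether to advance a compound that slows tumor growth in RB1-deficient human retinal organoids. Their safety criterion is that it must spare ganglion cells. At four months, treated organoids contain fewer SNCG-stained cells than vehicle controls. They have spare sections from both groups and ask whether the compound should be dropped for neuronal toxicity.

Tumor-like cone precursors also express SNCG. The stained total is therefore T = G + C, ganglion cells plus labeled precursors, and treatment gives ΔT = ΔG + ΔC. Removing tumor alone can thus mimic neuronal toxicity.

To estimate ΔG, stain nuclei, Ki67, SNCG and a cone-lineage marker together. Classify each cell through a z-stack, and compare SNCG-positive, cone-negative cells per organoid between groups. Judge toxicity from that difference. The scheme lacks benchmarking, so first establish that your cone marker detects tumor cells in both groups without excluding normal neurons.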